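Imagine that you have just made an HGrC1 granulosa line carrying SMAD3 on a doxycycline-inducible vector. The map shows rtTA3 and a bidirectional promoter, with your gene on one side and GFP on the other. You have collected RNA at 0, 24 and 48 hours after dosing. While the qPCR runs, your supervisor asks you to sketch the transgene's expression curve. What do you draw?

Draw a line that starts high and stays roughly level. The map suggests a 10-100-fold climb, but HGrC1 already makes tTA, the Tet-Off activator used in its immortalization. That protein drives your promoter until doxycycline hands the job to rtTA3. The flatness is an inference, since their strengths may differ, so check it. Look at untreated GFP and at transgene Ct minus reference Ct before setting time zero to one. And whenever you predict induction, begin by reading how the host cell was made.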